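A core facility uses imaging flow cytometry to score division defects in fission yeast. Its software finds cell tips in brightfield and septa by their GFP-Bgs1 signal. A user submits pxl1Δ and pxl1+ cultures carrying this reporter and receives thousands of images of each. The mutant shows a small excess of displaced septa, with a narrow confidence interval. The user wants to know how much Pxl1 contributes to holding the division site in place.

Run both genotypes again alongside versions with untagged Bgs1, and take Pxl1's contribution from the untagged pair.

**Question 1. Why is the precise estimate already in hand insufficient?**

GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ, and reportedly helps an rng2 mutant too. Control septa are centered with or without it, so the tag narrows the gap between genotypes. Collecting more images only makes a probable underestimate more precise. The change is in the cells, whichever instrument photographs them.

**Question 2. How should the new run be performed and analyzed?**

Grow independent replicates of all four strains, with other markers matched. Stain with Calcofluor White and have the software detect every septum in that channel. Export cell length L and septum-to-nearest-tip distance d, and compute percent offset as 100 × (L/2 − d)/L. Plot the offsets, report the share exceeding 10%, and tally cells with one septum separately from those with several. Expect roughly a third of untagged mutant septa to pass the threshold, and almost no control septa.

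For each defect frequency, calculate bias as (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across cultures. Negative bias means suppression, and positive bias means aggravation. The known rescue rests on one construct, so this calculation is how the facility learns what its own reporter does.

**Question 3. What can the user conclude about sliding?**

A cytometer sees each cell once and cannot distinguish a ring that slid from one that formed off center. The user should film a ring marker on a microscope about every three minutes from spindle appearance, leaving Bgs1 untagged and checking the marked mutant's septa against those of the unmarked mutant. If no further work is possible, the report should say that Pxl1 contributes to septum positioning and that the GFP-Bgs1 background probably understates its role.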